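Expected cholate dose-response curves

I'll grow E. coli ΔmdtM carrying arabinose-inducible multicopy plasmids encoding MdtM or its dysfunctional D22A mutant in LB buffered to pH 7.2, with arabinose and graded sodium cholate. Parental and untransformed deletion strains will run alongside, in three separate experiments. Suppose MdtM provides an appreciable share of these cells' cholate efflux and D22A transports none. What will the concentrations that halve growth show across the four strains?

Cholate that enters the cell inhibits growth, so a strain that exports it faster needs a higher external concentration to suffer the same inhibition. Since MdtM supplies an appreciable share of efflux, deleting it should shift the curve towards lower concentrations. The remaining pumps, including AcrAB-TolC, will still give some resistance. Inducing functional MdtM from a multicopy plasmid should restore the lost efflux and probably exceed that provided by the single chromosomal gene.

D22A might accumulate in the membrane at a different level from the wild-type protein, but a protein that transports no cholate contributes no efflux at any abundance. Its level would matter if the aim were to establish why the mutation inactivates MdtM, whereas here its inactivity is given. The comparison of parent with untransformed deletion also shows MdtM's contribution without involving the mutant at all. Carrying and expressing a plasmid may slow growth a little, so each curve should be expressed relative to that strain's growth without cholate.

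The concentration that halves growth should be lowest, and about equal, in the untransformed deletion and the D22A strain. It should be clearly higher in the parent, and the deletion strain expressing functional MdtM should be restored to around the parental value or, more likely, above it. The expected order is therefore plasmid MdtM ≥ parent > D22A ≈ untransformed deletion.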